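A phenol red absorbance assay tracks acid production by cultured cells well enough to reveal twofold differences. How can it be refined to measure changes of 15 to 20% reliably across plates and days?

Convert colour into acid produced per cell, and standardise the conditions that drift between runs.

1. Read the 560/430 nm ratio after subtracting background at about 750 nm, which corrects for path length, dye concentration and scatter. Include pH standards in your medium on every plate.
2. Use one batch of bicarbonate-free, lightly buffered medium (for example, 2 mM each of HEPES and MES) at 37 °C without CO2. Titrate its buffering capacity, then sum each pH change multiplied by that capacity and the volume.
3. Match starting pH, volume and cell density, read every five to ten minutes, and fit the initial slope. Acidifying medium lowers intracellular pH and slows glycolysis, so late readings can shrink real differences. Sensitivity varies between cells, so check yours at two or three starting pH values.
4. Prewarm everything, fill the outer wells with water, scatter the groups and subtract drift in cell-free blanks.
5. Normalise to cell counts and a shared control on each plate. Use about six wells per condition on at least three days, and analyse with day as a blocking factor.

Validate by checking that you can resolve wells seeded with 20% fewer cells before normalising, and compare with endpoint lactate, since respiratory CO2 also acidifies the medium.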